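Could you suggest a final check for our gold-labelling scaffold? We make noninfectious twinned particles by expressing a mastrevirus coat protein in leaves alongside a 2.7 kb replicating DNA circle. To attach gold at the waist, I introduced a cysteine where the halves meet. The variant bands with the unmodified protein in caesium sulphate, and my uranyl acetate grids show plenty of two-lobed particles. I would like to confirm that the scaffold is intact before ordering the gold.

Look closely at the waist before you order. With genome-length DNA, a protein unable to build the geminate interface can still make abundant doubles, which are two isometric shells probably tethered by DNA. They band normally because density mainly reflects the protein-to-DNA ratio.

1. Prepare both proteins side by side, using a circle that expresses no coat protein. Handle them identically, since doubles seem to separate easily.
2. Set criteria on the unmodified particles. A geminate (G) has a straight dividing line across its full width, while a double (D) has two rounded outlines without that line.
3. Score coded images, listing singles (I) and ambiguous particles separately. Use class averages if the junctions are unclear.
4. Compare G/(G + D + I) and G/(G + D). Expect some doubles even in the control.

Go ahead if true geminates occur at the control's frequency. If only the control has them, your cysteine permits shell formation but disrupts the waist. This scoring scheme has not been validated, so have a colleague score the images independently.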